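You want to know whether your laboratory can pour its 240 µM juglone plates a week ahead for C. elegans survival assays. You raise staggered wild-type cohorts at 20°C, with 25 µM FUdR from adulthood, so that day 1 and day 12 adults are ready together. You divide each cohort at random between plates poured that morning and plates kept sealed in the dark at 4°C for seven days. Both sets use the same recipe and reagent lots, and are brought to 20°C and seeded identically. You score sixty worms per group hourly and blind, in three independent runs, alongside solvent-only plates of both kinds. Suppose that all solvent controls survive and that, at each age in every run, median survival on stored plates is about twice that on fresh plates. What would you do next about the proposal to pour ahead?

A doubling of median survival at both ages in all three runs is hard for me to put down to chance, with sixty worms in each group. Hourly scoring blurs the medians, particularly if the worms die quickly, so I wouldn't insist on a factor of exactly two. But both kinds of plate are read blind on the same schedule, and I trust the direction.

Could the worms themselves have differed? The day 12 adults have had much longer on FUdR, which can alter stress resistance, and that would matter if I were interpreting the effect of age. Here each cohort is split at random, so its history is the same on both kinds of plate. Temperature, seeding and reagent lots are matched too. The surviving solvent controls tell me that neither kind of plate kills without juglone, although they cannot tell me how much active juglone remains.

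That leaves storage, and the chemistry fits. Juglone is a reactive quinone that degrades in water and can react with components of the medium. Cold and darkness slow those processes without necessarily stopping them. Drying should be slight in sealed plates and would tend to concentrate the compound, whereas my worms live longer. Most likely they are receiving a lower effective dose. I haven't measured that loss, but confirming it chemically would not change what I do with the plates.

The similar factor at both ages does mean that stored plates preserved this particular comparison. Still, I would be reporting 240 µM for an unknown exposure that probably varies with days in the refrigerator, and I couldn't assume that other strains would scale alike. Adding extra juglone to compensate would need its own calibration, while accepting the weaker plates would double the hours of scoring to save a morning's pouring.

I am confident that the week-old plates are not equivalent, and I need no further experiment to decide. I would turn down the proposal and keep pouring juglone plates on the morning of each assay.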